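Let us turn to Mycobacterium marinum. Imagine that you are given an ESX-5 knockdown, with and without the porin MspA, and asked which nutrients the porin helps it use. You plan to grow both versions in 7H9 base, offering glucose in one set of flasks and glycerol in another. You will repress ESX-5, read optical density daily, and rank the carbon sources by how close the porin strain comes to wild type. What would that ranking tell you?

Each reading comes from cells that have been responding to everything in the flask. You are thinking about carbon, but they also meet the trace metals in the powder, and inhibition lowers a curve just as hunger does.

We know this matters in an M. tuberculosis eccD5 knockdown expressing MspA. Zinc at the everyday 7H9 concentration inhibits it. So does copper alone, while iron does not. On glycerol without albumin, it has a long lag before you repress anything, and its rescue looks partial. Yet wild type with the same porin grows normally, so the control you would naturally trust tells you nothing about this.

Does M. marinum do the same? You will have to find out, and here is how.

Begin with two media. One uses standard base. Make the other yourself, leaving out the 1 mg/L zinc sulfate heptahydrate, the 1 mg/L copper sulfate pentahydrate, the 40 mg/L ferric ammonium citrate and the sodium citrate. Give both 0.01% tyloxapol and 0.5% glycerol, with no albumin-dextrose. Then prepare a second pair with your glucose in place of glycerol.

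Some of you associate MspA with copper sensitivity and will want to drop only copper. But if zinc inhibits your strain, the lag would probably persist, and you would wrongly clear the metals.

Next, grow the porin and empty-vector knockdowns in every medium, unrepressed, with the same antibiotics. Compare their lags for each carbon source separately. When you move on to repression, include wild type in whichever medium you choose, because the benchmark itself may fall.

Now decide. If the porin strain keeps level with its partner in standard base, use that, and come back to metals if rescue falls short. If it trails only in standard base, rank your carbon sources with neither zinc nor copper added.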